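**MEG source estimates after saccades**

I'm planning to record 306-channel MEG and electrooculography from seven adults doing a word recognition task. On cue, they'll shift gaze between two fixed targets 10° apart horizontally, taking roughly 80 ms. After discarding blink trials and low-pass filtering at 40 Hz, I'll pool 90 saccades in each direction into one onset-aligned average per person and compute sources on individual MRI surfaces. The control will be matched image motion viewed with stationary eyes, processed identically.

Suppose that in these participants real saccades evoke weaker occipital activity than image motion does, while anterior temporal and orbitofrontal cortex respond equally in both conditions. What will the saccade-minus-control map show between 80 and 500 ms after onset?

Each eye is an electrical dipole whose rotation produces a field that can be mislocalized to orbitofrontal and anterior temporal cortex. However, movements back and forth between the same two targets produce equal and opposite field changes, so averaging 90 of each cancels them. Could directional asymmetry leave a residue? Differences in speed matter during the movement, which is essentially over by 80 ms, and filtering extends that by only roughly 10–20 ms. Afterwards, the field depends on eye position, and the displacements are opposite.

The map should therefore show a negative occipital difference, reflecting weaker activity after real saccades, with approximately no difference in anterior temporal or orbitofrontal cortex.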